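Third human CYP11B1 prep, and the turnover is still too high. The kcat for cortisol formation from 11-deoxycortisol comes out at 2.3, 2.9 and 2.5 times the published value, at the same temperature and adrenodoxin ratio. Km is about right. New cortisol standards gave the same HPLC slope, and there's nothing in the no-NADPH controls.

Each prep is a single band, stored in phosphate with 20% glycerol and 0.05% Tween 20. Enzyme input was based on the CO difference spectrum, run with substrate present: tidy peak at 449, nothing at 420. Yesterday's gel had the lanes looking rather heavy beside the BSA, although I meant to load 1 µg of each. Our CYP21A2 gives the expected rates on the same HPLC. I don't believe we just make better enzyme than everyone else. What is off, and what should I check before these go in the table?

You are most likely underestimating the enzyme concentration. A steady 2.5-fold excess in kcat with a normal Km points to the denominator, and the heavy lanes agree. Your standards, blanks and CYP21A2 rates largely clear the HPLC.

My best bet is incomplete formation of the ferrous CO complex. Dithionite only partly reduces CYP11B1, even with saturating substrate, and enzyme that stays ferric gives no peak at either 450 or 420 nm, yet works in your assay. The other possibility is a shared calculation error. I would check in this order:

1. Recheck the arithmetic. Use 91 per mM per cm for A450 minus A490, with the right path length and dilution, and make sure the baseline was recorded before the CO complex could form.
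2. Take an absolute spectrum of each oxidized stock, diluted to about 1 µM with 400 µM 11-deoxycorticosterone. Confirm a full shift to about 392 nm, then use 96 per mM per cm at 393 nm. This needs no reduction, although it can count inactive heme.
3. Repeat the CO spectrum with 5 mM Cymal-5 instead of substrate, since this detergent permits full reduction. Add fresh dithionite, record the reduced baseline, then bubble CO and scan until the peak is maximal. Check absolute spectra too, because a remaining 392 nm peak means incomplete reduction. If needed, add about 1 µM methyl viologen, or reduce with adrenodoxin, its reductase and NADPH in deoxygenated, CO-saturated buffer with substrate, trapping the fragile ferrous enzyme. A larger peak confirms the undercount. Keep Cymal-5 out of activity assays, as it may bind like a substrate.
4. Measure heme by pyridine hemochromogen, using about 34.7 per mM per cm at 557 nm for the reduced form. This is your fallback if the spectra remain ambiguous. Cross-check protein by BCA with matched buffer blanks, since Tween interferes with Bradford.

If the concentration rises about 2.5-fold, recalculate each prep's kcat from its own corrected value and state the method in the table. You need not repeat the kinetics. If the original concentrations hold, compare absolute adrenodoxin and reductase concentrations, detergent and enzyme quantitation with the published method, since the same adrenodoxin ratio need not mean the same saturation.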